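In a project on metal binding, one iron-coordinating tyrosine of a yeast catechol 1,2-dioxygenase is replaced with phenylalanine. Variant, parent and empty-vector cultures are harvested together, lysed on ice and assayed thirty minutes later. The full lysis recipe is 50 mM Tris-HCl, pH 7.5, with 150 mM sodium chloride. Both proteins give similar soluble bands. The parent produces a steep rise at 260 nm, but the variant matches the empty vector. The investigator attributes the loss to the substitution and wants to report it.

This interpretation is justified. Handling becomes a rival explanation when an inactive extract has been frozen, left for a day or prepared with an additive such as cOmplete EDTA-free, a protease inhibitor mixture capable of suppressing nearly all activity in a yeast enzyme of this kind. One would then begin again with new cells and omit the additive. The recipe above contains no inhibitor, and only half an hour passed before measurement, so the existing data can be analysed in the ordinary way.

Subtract the empty-vector slope from each initial slope. Activity in U/mL is then (corrected absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume), with both volumes in the same units. Divide by the protein concentration in mg/mL to obtain specific activity. Report the variant as below the detection limit, and confirm this with independent cultures.

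The assay establishes loss of function without revealing its mechanism. To learn whether the substitution prevents metal binding, purify both proteins and compare their iron contents.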